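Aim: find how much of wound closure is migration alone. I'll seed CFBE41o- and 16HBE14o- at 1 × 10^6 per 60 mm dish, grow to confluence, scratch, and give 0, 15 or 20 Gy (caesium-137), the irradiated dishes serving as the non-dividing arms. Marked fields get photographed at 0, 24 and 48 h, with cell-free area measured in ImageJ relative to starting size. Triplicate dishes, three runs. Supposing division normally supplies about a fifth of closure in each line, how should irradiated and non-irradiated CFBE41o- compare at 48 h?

Imagine your dishes agree nicely, yet you end up overestimating how much closure depends on division. The unseen step would be the assumption that irradiation only stops cells multiplying. Your 0 Gy dishes cannot test that, and gap area cannot distinguish missing divisions from lost cells.

Both lines were immortalized with SV40 large T antigen, which disables p53 and Rb control. After 15 or 20 Gy, many cells are therefore likely to pause in G2, then attempt mitosis with broken chromosomes. Some will persist as enlarged cells, while others die and detach, increasingly during the second day. Spreading survivors can disguise that thinning. Since division supplies only a fifth of closure, losing another tenth to damage would inflate its apparent share by half, and that is quite plausible here. Agreement between the two doses would not reassure me, as both may cause similar injury.

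There is also a ceiling to watch: a narrow scratch could close in both arms by 48 hours and hide any difference.

Clean arrest would give about 80% of control closure, but provided the gaps remain open, I would expect irradiated CFBE41o- to fall below that, with more cell-free area left than migration alone predicts. The size of the shortfall needs measuring. Pilot both doses with dead-cell staining, floating-cell counts and nuclear density away from the scratch at 24 and 48 hours. Estimate migration from the first 12 to 24 hours, and cross-check with a tolerated dose of aphidicolin, confirming its block by EdU.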